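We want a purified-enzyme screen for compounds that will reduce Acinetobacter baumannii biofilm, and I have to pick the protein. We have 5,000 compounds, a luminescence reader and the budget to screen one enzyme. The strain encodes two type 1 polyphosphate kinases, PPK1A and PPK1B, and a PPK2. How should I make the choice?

I'm selecting among enzymes that share a product, but what I want to change is a behaviour. Ranking them by output can fail, because a weak producer may be the one that the behaviour requires.

Activity would steer me to PPK1B, which is roughly ten times as active as PPK1A in vitro. I could then miss the useful compounds, or abandon the family when my hits spared biofilm.

Knocking out PPK1B can lower polyphosphate without harming biofilm, whereas knocking out PPK1A can harm biofilm without significantly lowering polyphosphate. This has no known explanation, and other labs report mixed results, so I'll check before purifying anything. I'll measure biofilm and polyphosphate separately in a mutant of each kinase, using translucent, passage-matched cells and combining mutations if none matters alone. I'll screen the enzyme whose loss reduces biofilm and whose return restores it.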